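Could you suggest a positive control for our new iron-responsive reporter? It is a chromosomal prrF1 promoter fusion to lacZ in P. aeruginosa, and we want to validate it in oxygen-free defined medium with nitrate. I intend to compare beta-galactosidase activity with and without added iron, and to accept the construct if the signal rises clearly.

That test could reject a good reporter. In at least one strain grown this way, leaving out iron nearly halts growth with little PrrF induction, whereas calprotectin in replete medium permits growth and induces PrrF strongly. Other labs' results are mixed, so measure the native RNA yourself.

Split one preculture into triplicate anaerobic vials of replete medium, iron-omitted medium and replete medium with 10 µM human calprotectin heterodimer. Assay PrrF by RT-qPCR at 8 h. Keep omission if it induces strongly. Otherwise, make calprotectin your positive control once you see native PrrF rise.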